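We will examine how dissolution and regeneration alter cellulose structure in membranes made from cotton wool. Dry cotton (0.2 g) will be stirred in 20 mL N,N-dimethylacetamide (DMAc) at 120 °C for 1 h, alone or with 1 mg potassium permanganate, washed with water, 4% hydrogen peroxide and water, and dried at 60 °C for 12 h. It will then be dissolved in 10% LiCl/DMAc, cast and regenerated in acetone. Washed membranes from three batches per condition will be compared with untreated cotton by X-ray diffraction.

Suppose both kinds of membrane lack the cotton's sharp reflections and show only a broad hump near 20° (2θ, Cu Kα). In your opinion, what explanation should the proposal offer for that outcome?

Sharp diffraction peaks require regularly packed chains. Surviving cellulose I would give reflections near 14.8°, 16.5° and 22.7°, while well-crystallised cellulose II would give peaks near 12°, 20° and 22°. A lone broad hump indicates little long-range order.

The pretreatment could conceivably have destroyed that order first. However, DMAc without LiCl swells accessible regions without dissolving crystallites, and the permanganate amounts to roughly one ion per 200 glucose units. It and the peroxide may shorten chains, but are far too mild to erase the lattice. The same hump also appears without permanganate. Pretreated fibres should therefore still show cellulose I.

A thin membrane could also hide weak peaks beneath scattering from the holder or residual solvent. Washing and an empty-holder scan largely address this, and substantial crystallinity would still leave peaks or shoulders.

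The proposal should attribute the pattern to dissolution and regeneration producing predominantly amorphous cellulose. LiCl/DMAc disrupts interchain hydrogen bonds and separates the chains, and acetone precipitates them before they can repack extensively. Very small or imperfect cellulose II domains may be present, but the hump does not establish them. Permanganate makes no difference to the final structure that this measurement resolves.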